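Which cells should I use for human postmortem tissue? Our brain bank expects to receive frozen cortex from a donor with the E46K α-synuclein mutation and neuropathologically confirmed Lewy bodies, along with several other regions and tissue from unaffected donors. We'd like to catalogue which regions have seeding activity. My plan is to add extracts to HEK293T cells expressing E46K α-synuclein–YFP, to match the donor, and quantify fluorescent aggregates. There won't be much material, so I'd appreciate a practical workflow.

Spend your first aliquots on choosing the reporter, because a sequence match does not ensure detection. When E46K mice are inoculated with E46K fibrils, their diseased brains leave E46K reporter cells at background, and no one yet knows why. A full-length E46K,A53T reporter detects those seeds. This is established for recombinant fibrils passaged once in mice. Whether it holds for patient brain is open, so the double mutant is a candidate for you to test.

1. Use the cortex as your positive reference, making sure that tissue next to your piece contains aggregates. Pair it with cortex from unaffected donors. Don't validate on recombinant fibrils alone, as a line can respond to them and still miss brain extract.

2. Plate four reporters: E46K, full-length E46K,A53T, wild-type and A53T. Include the last two because the double mutant has blind spots of its own. It misses seeds from E46K mice given wild-type fibrils, which those two detect.

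3. Precipitate the reference and control extracts with phosphotungstic acid and apply both to every line.

4. Read total aggregate fluorescence per cell at four days. Compare the reference with control brain separately for each reporter, so that each has its own background.

5. If all four fail, check your extraction and the cell lines. With Lewy bodies confirmed in the tissue, that outcome doesn't justify an entry saying there are no seeds.

6. Once a line works, run the other regions on it with control tissue alongside. For any negative region, stain for phosphorylated α-synuclein and blot the detergent-insoluble pellet for total α-synuclein. Do both, since a lack of phosphorylated protein doesn't rule out seeds.

Let the cortex decide. If your E46K line clearly separates it from the unaffected donors, keep that line. Otherwise build the catalogue on a reporter that does, and hold the remaining regions until you have one.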